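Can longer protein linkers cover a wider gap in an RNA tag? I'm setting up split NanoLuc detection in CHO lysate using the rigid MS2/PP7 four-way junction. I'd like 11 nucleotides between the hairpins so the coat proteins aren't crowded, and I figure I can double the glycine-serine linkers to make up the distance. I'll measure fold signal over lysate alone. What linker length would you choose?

Leave the linkers alone and change the RNA. Longer flexible linkers buy little signal and don't shift the best spacer, and 11 nucleotides is dark in this junction in lysate. Reach isn't the whole story, since 3 is bright and 21 gets some signal back. The halves probably face away from each other at 11, though that hasn't been established and a folding problem could also explain it.

The tag you want is M-3-P, which is 69 nucleotides long. Expect roughly tenfold more light than from a twelve-copy flexible tag at equal hairpin amounts.

If you do need another spacer, reporter or scaffold, choose by measurement. Titrate the RNA, because excess suppresses signal, then compare your design with 3, 5, 7, 11 and 21 at equal amounts below that excess. Add no-RNA, binding-defective and flexible-tag controls, and both hairpin orders for a new scaffold. Pick a tag at or near the top that clearly beats the negatives.

For your setup, put SmBiT on the MS2 coat protein and LgBiT on the PP7 coat protein, and build M-3-P with MS2 first.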